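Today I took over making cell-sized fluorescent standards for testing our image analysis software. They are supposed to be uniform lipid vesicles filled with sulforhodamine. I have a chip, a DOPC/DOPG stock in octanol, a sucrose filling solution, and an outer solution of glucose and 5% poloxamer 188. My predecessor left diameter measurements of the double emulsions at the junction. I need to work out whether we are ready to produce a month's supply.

Those diameters precede the risky step. I see no glycerol listed, so 5% poloxamer might split the vesicles as they shed octanol. Survival varies enormously between labs without a known cause, so I'll first make a little with labeled lipid and score dye retention.

If they hold, I'll proceed. If they split, I'll test 0.1% w/v outside.

For oil that then refuses to leave in these salt-free sugars, my options are confinement at around 1 mm/s, richer or more negatively charged lipid, or sixty seconds at 2,000 × g. Each needs verifying here, having come from just one rig.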